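At about 20 °C, cortisol can lower the output of a transistor fitted with a DNA strand that binds it. Near body temperature it raises the output, and in between the sensor may register nothing. Temperature probably alters the strand's resting shape, so a screen at one temperature can discard a working strand.

Variants of an ATP-consuming enzyme can also change places. One that seems normal when purified without ADP can appear overactive when purified with it, for reasons that remain unsettled. In each case, holding a condition constant conceals the fact that the candidates respond to it differently.

**Exercise**

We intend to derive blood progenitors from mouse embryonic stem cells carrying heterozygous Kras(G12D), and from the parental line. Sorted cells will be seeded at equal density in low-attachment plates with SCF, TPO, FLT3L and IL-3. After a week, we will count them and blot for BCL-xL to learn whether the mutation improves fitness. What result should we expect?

**Solution**

We cannot safely predict a mutant victory. The lines correspond to the strands or enzyme variants, and the cocktail to the temperature or purification buffer. The resemblance lies in the design, so it cannot tell us which line is favoured. If the cocktail suits the parent better, we could miss a real mutant advantage.

A closer system points to IL-3. Human iPSC-derived progenitors with heterozygous KRAS(G13C) can show more cycling and less death than wild type in SCF plus FLT3L, but lower yields once IL-3 is added. Even there, other groups' findings are mixed, and a different species and allele need their own test.

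Grow both lines in SCF plus FLT3L, with and without IL-3, as well as in the planned cocktail. Across independent differentiations, a reversal should appear as a viable mutant-to-parent ratio that crosses one. Measure EdU incorporation and death in each medium too, because a strong BCL-xL band from the remaining cells is no proof that more survived.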